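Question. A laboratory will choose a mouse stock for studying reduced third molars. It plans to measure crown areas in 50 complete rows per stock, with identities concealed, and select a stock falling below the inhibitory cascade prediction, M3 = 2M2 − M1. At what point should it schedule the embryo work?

Model answer. Observer expectation is covered by the blinding, but the decision still rests on one yardstick. When defensible yardsticks weigh different properties, each can give a precise, contradictory answer. Two standard scores for assembled RNA sequences rank candidates almost oppositely, because one rewards completeness and the other correctness.

Area blends length with width, so a narrow third molar could be mistaken for a generally reduced one, sending the embryo work after the wrong trait.

Schedule it after analysing length too. A third molar below prediction by area can be above it by length, and neither measure has proven priority. Whether these stocks behave so needs checking. On identical teeth, compute D = (M3 − 2M2 + M1)/M1 both ways, with 95% intervals for the means. Two wholly negative intervals justify "reduced". Otherwise, record each direction with its measure, and inspect width ratios before booking embryos.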